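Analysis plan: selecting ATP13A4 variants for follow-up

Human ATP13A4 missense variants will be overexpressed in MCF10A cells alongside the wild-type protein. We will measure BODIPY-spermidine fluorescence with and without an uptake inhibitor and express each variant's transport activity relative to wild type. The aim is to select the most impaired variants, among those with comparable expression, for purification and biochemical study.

Relative activity will be (variant − D486N) / (wild type − D486N), using vehicle-treated fluorescence and the inactive D486N mutant as baseline. Benzyl viologen will not define activity. Despite inhibiting uptake in MCF7 cells, it does not detectably inhibit these overexpressers, so even wild type would appear inactive.

For the blocking control, every line, including parental cells, will receive 10 µM MGBG for 30 minutes before 2 hours with 1 µM probe, with viability monitored. MGBG lowers wild-type uptake but may leave some unblocked, so variants will be selected on the mutant-corrected ratio.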